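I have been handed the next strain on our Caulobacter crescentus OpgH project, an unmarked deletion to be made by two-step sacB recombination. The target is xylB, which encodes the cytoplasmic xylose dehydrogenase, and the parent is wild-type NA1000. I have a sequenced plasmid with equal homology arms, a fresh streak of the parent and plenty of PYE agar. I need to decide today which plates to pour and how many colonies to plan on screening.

Is there any reason to avoid PYE? There would be if I were building an OpgH depletion strain or adding a construct to one. Those constructions can fail in PYE even though the finished strains grow well there with inducer, possibly because the low osmolarity strains the envelope during selection. For those I would use M2G with inducer throughout.

However, my parent is wild type, with its native opgH intact, and I am removing a cytoplasmic enzyme for sugar breakdown. Nothing here disturbs periplasmic glucans, and cells do not need xylose to grow in PYE. Belonging to the OpgH project does not make this an envelope mutant, so PYE will do.

I will select integrants on PYE with kanamycin at 30°C, grow two overnight without antibiotic, and plate them on PYE with 3% sucrose. Then I will patch for kanamycin sensitivity and test about 24 colonies using primers outside the arms. Roughly half should carry the deletion. I will restreak two positives, sequence the junction and freeze them.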